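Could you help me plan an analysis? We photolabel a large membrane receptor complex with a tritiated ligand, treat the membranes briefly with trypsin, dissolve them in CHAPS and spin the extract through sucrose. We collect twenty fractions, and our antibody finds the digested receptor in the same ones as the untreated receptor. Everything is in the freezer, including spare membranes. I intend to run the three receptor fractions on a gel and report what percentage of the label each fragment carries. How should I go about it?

Analyze all twenty fractions before saying where the label lies. A nicked complex can release a large, heavily labeled fragment in detergent and still sediment almost normally. At constant shape and density, sedimentation scales as mass to the two-thirds power, so losing a tenth of the mass slows it by only about 7%. Your antibody follows only the pieces it binds. Evidence for such shedding is thin, so check for it as follows.

1. Run matched gradients of undigested material and of digests labeled with and without excess competing ligand.

2. Put every fraction and the pellet on gels, and detect both tritium and protein. Look carefully near the top, where released pieces would stay.

3. Identify competable bands throughout by mass spectrometry or N-terminal sequencing. Receptor fragments can lie among other proteins that also bind your ligand, so neither position nor competition establishes identity.

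4. Measure each fragment wherever it sediments. Its labeling per unit mass is its label-to-stain ratio without competitor minus that ratio with competitor.

5. For your percentages, instead sum each fragment's competable signal across fractions, dividing each measurement by the proportion loaded. Divide by the total for all receptor fragments. If shed regions hold a fraction f of the label, peak-only shares must be multiplied by (1 − f). Without f, describe only label recovered in the peak.

6. Compare the total with label in undigested receptor. Also label and digest purified receptor, and load it directly on a gel. Labeled bands seen there but absent from your peak suggest shedding, although purification can change labeling and cleavage.

7. Map labeled and unlabeled fragments together, grouping precursors with their products. Unlabeled overlaps narrow the candidate region, but ends estimated from mobility are approximate.

The percentages also reflect crosslinking efficiency, so they give neither affinity nor site number. Distant regions may line one pocket.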